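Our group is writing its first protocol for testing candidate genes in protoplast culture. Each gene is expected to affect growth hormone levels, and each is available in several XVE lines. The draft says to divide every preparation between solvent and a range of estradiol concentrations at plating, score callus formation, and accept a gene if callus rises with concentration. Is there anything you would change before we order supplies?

Change the acceptance rule to ask whether the line outperforms identically treated wild type at any concentration, including zero. Background expression from XVE can be enough for a dose-sensitive gene to act. A helpful gene may then give a flat or falling curve, which your draft would reject.

Prepare both genotypes together and plate them equally in your usual medium. For each, include an untreated well and a series of 0, 0.1, 1, and 5 µM estradiol in 0.1% DMSO. Apply the series at plating and, in separate wells, shortly before you normally see divisions, often day 4. The later addition can yield more callus.

Count calli per plated protoplast on day 14. Repeat for three isolations, block on isolation, and test the genotype difference within each treatment, adjusting for multiple comparisons.

When a line wins without inducer, measure its basal transcript against wild type and check another insertion line before crediting the gene. These doses and days have only narrow support, so refine them from each line's own response.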